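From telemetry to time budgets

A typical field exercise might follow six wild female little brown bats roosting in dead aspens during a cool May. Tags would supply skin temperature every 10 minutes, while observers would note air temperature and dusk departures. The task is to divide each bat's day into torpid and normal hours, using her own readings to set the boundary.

Set that boundary only after plotting her trace. Some wild females of this species at a cool site stay cold for days or until dusk, so their modal or departure temperature is low and cold hours get labeled normal. The 80th percentile is a usable substitute, but in persistently cold bats it also drops, yielding cutoffs in the 20s Celsius. Mark all three on the plot, and place the boundary 3°C below one that lies among warm readings, above about 32°C. Flag bats with no warm reference, and always give daily minimum skin temperature too.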